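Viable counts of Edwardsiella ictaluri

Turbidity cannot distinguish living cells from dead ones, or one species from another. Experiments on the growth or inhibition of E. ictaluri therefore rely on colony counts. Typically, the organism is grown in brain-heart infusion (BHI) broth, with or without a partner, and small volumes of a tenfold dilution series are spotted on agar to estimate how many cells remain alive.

The recommended counting medium is BHI agar containing 100 U/mL bovine liver catalase. Without the enzyme, growth may be patchy, leaving spots unreadable or counts too low. With it, isolated colonies return. Peroxide in the medium is the presumed cause.

Add freshly prepared, filter-sterilized enzyme to autoclaved agar at 45–50 °C, as hotter agar inactivates it. Each litre requires 100,000 units. Pour without delay and protect the refrigerated plates from light.

Use this medium for every sample, with at least three cultures per condition. Incubate at 30 °C until counts stabilize, inspecting after one night and at 48 hours. Calculate CFU/mL by dividing the mean number of separate colonies by the spot volume in millilitres and multiplying by the dilution factor.

Where a partner makes selection necessary, include catalase in the selective agar and assess it against nonselective catalase agar. Plain BHI is an unsuitable standard because it may share the same defect.

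These recommendations derive from one strain, and the dose has not been optimized. The supplement may be omitted where plates with and without it yield equal numbers of well-separated colonies.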